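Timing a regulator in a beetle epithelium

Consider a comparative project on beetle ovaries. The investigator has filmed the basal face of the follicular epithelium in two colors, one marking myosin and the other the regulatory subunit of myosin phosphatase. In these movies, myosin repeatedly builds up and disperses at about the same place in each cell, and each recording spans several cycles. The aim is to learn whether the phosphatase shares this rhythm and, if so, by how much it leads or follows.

Measure the phosphatase both in a small region where myosin accumulates and across the whole basal face. In Drosophila follicle cells, it moves toward the myosin patch while its basal total stays almost constant. A large mask adds the brightening patch to its dimming surroundings and hides the rhythm. Beetles may differ, which is why both measurements are needed.

If a patch occupying fraction p of the cell draws protein evenly from the rest, an enclosing mask of fraction f retains p(1 − f) / [f(1 − p)] of the local amplitude. With p = 0.1 and f = 0.8, only about 3% survives, so simply excluding the cell edges is inadequate.

1. Align each cell's frames on its centroid and make a time-averaged myosin image.
2. Center a small square on the brightest medial patch, within its half-maximum contour and away from junctions. Ignore the phosphatase channel when placing it.
3. Fix the square relative to the cell. Reselecting bright pixels in each frame can manufacture correlations, although pulses that travel do need a region that follows them.
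4. Record both channels' means in the square and the complete outline. Correct bleaching and normalize each trace to its mean.
5. Take the period from the local trace's first autocorrelation peak at nonzero lag.
6. Take the delay from the peak of C(τ) = corr[myosin(t), phosphatase(t + τ)]. Positive τ means the phosphatase follows, and phase equals 360° × delay / period.
7. Repeat for the complete outline. Oscillation confined to the square suggests redistribution, while oscillation at both scales suggests net recruitment.

These placement rules are only starting points. Vary the size in a few cells, choose the smallest giving a stable delay, and use one rule throughout. Under redistribution, larger squares should weaken the oscillation and the surroundings should dim as the patch brightens. Finally, image an inert fluorophore to detect contraction or focus artifacts, and compare the tag with antibody staining at different pulse stages.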